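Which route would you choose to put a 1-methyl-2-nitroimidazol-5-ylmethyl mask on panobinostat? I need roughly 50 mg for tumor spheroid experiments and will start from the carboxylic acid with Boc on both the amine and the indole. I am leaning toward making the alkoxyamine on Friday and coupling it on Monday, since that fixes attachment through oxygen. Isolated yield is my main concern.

I would alkylate di-Boc panobinostat with the chloromethyl nitroimidazole. Hands-on experience is that the alkoxyamine you propose is unstable, so Monday's coupling may fail even though the same chemistry serves other nitroarylmethyl masks well. Alkylation has not been run head to head with coupling, but it sidesteps that reagent and delivers about 70–85% of the O-alkyl product on your exact scaffold at small scale.

The price is one extra step, at about 50–75%. Give your acid 4 hours with 1.5 equivalents of carbonyldiimidazole in dry THF at room temperature, followed by 19 hours with 2.0 equivalents of hydroxylamine hydrochloride.

Take 0.57 mmol of the isolated hydroxamic acid in 1.5 mL of dry DMF. At −5 °C, add 1.5 equivalents of sodium hydride, wait 10–20 minutes, and add 1.1 equivalents of the chloride, which is a hazardous alkylator. Continue for 18 hours at room temperature. Do not heat or scale up, because sodium hydride in DMF can run away. Once carbon NMR shows the methylene on oxygen, take off both Boc groups.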